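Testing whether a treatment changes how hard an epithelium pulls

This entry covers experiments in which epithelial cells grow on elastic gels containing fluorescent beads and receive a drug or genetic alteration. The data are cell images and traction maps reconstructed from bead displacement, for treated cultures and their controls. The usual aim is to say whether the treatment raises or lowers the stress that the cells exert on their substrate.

1. Measure both groups at about 80% coverage and at complete closure. One matched coverage can mislead, because controls may lose up to roughly two thirds of their traction on closing. Unchanging treated cells can then look weaker before closure and stronger afterward.

2. Adjust seeding to reach these targets simultaneously, so that culture time and exposure cannot explain differences.

3. Run all four conditions together, starting with two or three gels each in three independent experiments, to capture variation between days.

4. Log coverage, cell density and root mean square traction over covered area. Keep almost closed fields separate, as their baseline may still be high.

5. Average by gel, then experiment. Compute E = ln(treated/control) per state, and E(closed) − E(open) with a confidence interval. Pooling states could cancel opposite effects.

6. Plot absolute traction against coverage and density to identify which group changes. If only controls fall, report that treated cells lack the drop, provided their flat response is precise and above noise.

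7. Add intermediate coverages for unfamiliar lines. The evidence is limited and the mechanism unproven, so locate any transition yourself.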